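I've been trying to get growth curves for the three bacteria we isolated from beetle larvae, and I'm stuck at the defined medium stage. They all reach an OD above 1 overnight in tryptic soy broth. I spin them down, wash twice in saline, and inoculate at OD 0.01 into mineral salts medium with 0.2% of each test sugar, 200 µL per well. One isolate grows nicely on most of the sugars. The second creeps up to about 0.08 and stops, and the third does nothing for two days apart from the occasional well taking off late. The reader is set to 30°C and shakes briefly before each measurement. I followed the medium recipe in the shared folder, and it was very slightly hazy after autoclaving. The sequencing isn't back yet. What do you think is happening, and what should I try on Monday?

My best bet is that isolates two and three need growth factors that tryptic soy broth supplies. The second probably stops when its reserves run out, while the third's late wells could be a few stressed survivors, mutants or contaminants. The haze is probably precipitated metal phosphates, which could leave both short of iron or magnesium.

On Monday, I would do the following:

1. Remake the medium, adding separately sterilized magnesium, calcium, trace metals and sugar after cooling. Check that it is clear and near pH 7.
2. Test each isolate on glucose in old medium, new medium, and new medium with B vitamins, 0.1% casamino acids, both, or 0.02% yeast extract. Include no-sugar controls for each, uninoculated blanks and isolate one as your positive control.
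3. Inoculate at both OD 0.01 and 0.05, washing in the salts base. Use 150 µL, shake continuously if possible, and fill the outer wells with water.
4. Streak any late wells onto tryptic soy agar to check purity, then retest them. Prompt regrowth of the same organism suggests adaptation or a mutant.

Rescue by new medium alone implicates precipitation, rescue by supplements indicates a nutritional requirement, and rescue by a larger inoculum suggests stress or carryover. If nothing helps, try succinate or pyruvate, since they may not use sugars. If only yeast extract works, keep it and compare curves against the no-sugar control.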